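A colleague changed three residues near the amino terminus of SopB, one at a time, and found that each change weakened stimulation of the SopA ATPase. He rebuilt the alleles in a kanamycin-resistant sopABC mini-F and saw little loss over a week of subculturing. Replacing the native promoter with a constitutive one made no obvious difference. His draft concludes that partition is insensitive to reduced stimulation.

Flat loss curves like these can arise when partition genes are expressed beside their centromere, an arrangement that tolerates substantially weakened proteins. His promoter swap kept that arrangement, so it does not settle the matter.

He should also express each complete operon from a compatible low-copy vector and follow a mini-F carrying sopC without sopAB or killing genes. Differences of a few fold or less can then reach hundreds of fold, although the evidence covers few alleles and the mechanism is unresolved.

First he must adjust expression until wild type fully stabilizes the test plasmid, with empty vector defining maximum loss. Selecting only for the supply vector, he should sample early and calculate L = 1 − (Fₙ/F₀)^(1/n) from the plasmid-bearing fraction F over n generations, then divide by the wild-type rate. Protein levels, copy number, binding and self-association also need checking.

The revision should present both layouts. His current result shows what the natural arrangement tolerates, while the added test ranks alleles under sensitized conditions.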